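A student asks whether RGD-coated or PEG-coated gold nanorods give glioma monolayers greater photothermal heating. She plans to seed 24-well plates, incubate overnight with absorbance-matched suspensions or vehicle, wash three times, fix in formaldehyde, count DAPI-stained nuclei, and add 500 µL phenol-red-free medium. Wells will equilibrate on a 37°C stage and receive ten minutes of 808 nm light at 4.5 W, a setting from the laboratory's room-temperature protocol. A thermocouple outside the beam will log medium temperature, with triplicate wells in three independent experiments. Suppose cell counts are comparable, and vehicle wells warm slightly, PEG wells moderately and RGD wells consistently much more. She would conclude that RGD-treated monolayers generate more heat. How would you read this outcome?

A thermocouple in the medium registers heat from anything that absorbs the laser, so I first consider sources other than gold. Direct heating of the probe is unlikely because it sits outside the beam. Water, plastic and cells absorb a little at 808 nm, but the vehicle wells measure that. If no rods were retained, all three groups should warm alike.

Could the coatings differ for a trivial reason? The suspensions were absorbance-matched, three washes should remove free rods, and comparable counts argue against RGD wells simply holding more cells. Some rods might stick to plastic, but the monolayer covers much of the illuminated surface, so I doubt that explains a large, consistent gap. DAPI barely absorbs at this wavelength, and fixation is shared by all groups and leaves gold able to absorb. Clustering could shift the rods' spectra, but that is part of how each treated monolayer heats.

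The borrowed power setting deserves a look. Half a millilitre needs roughly two joules per degree, so absorbing even a modest fraction of 4.5 W could take wells from 37°C to lethal temperatures. These cells are already fixed and counted, however, and survival is not the readout. Evaporation and heat loss to the stage would increase in the hottest wells, tending to shrink the difference rather than create it.

I would go ahead as planned and accept her reading. I am fairly confident that RGD-treated monolayers generate more heat under these conditions, with little risk that an artefact produced the ordering. Greater gold retention is the likely explanation, but her conclusion does not depend on proving that mechanism.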